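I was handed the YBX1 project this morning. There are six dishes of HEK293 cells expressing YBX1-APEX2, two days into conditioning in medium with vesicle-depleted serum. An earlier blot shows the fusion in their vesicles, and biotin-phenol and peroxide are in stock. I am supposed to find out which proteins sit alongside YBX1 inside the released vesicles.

I need to take the medium off first. Labelling in the dish could give me biotinylated cells and blank vesicles, perhaps because the vesicles are so dilute, and concentrating afterwards would not fix that. I will clear the medium, ultrafilter about tenfold and precipitate with polymer. The intact, undisturbed pellet then gets 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, followed by quenching before lysis. The evidence for this is only qualitative, so I want to see a streptavidin smear clearly above a no-peroxide pellet.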